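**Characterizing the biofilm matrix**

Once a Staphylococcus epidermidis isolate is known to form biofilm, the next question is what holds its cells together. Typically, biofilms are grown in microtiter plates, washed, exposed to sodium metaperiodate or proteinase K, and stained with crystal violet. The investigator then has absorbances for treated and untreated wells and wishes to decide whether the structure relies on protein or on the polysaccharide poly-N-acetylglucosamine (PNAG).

Conventionally, periodate resistance with protease sensitivity is read as PNAG independence. However, PNAG-dependent biofilms can survive periodate even when the positive control detaches, and one matrix can require both components.

Test PNAG directly with dispersin B, which cleaves it. Treat washed wells at 20 µg/ml for 30 minutes at 30°C, alongside buffer controls, and stain. From blank-corrected absorbances, percentage removal is 100 × (1 − treated/control). Removal beyond replicate variation by each enzyme indicates a mixed matrix.

Some laboratories encounter no periodate resistance, so compare periodate with dispersin B on your own isolates.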